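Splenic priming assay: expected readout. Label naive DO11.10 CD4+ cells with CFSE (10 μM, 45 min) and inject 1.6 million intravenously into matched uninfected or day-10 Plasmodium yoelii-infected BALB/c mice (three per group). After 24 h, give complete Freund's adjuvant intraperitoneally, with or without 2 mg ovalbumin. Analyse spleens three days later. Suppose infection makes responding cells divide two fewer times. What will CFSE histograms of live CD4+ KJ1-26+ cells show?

Each division halves CFSE, so I expect two fewer divisions to leave responding cells about four times brighter, provided both groups remain within the measurable range.

Could such a large antigen dose drive both groups down to autofluorescence? Naive cells take roughly a day to begin dividing, leaving about two days for perhaps four to six divisions. Bright labelling usually resolves about seven. Hiding the difference would require even the slower group to reach that limit, meaning nine or so divisions in controls, which is unlikely by day three.

I also pause over 10 μM CFSE for 45 minutes, which is heavy labelling and could reduce viability, especially without protein in the buffer. Both groups receive the same preparation, though, and dead cells are excluded. The dye would have to nearly abolish proliferation to erase the contrast, and reduced recovery is the likelier cost.

Finally, the enlarged infected spleen will dilute the donor cells. If roughly 50,000 to 100,000 lodge among several hundred million splenocytes, I would still collect hundreds from a few million events, even before expansion. That calls for collecting more events and normalising histogram heights, but it does not move the peaks.

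With adjuvant alone, I expect essentially one bright, undivided peak in both infected and uninfected mice. With ovalbumin, both should show a series of peaks at successive twofold dilutions, with the responding population in infected mice lying two peaks to the right, about fourfold or 0.6 log units brighter. For example, if uninfected mice show mostly divisions four to six, infected mice will show mostly two to four. The undivided peak stays in the same position, although it may form a larger share of the infected histogram because the responders have produced fewer descendants.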